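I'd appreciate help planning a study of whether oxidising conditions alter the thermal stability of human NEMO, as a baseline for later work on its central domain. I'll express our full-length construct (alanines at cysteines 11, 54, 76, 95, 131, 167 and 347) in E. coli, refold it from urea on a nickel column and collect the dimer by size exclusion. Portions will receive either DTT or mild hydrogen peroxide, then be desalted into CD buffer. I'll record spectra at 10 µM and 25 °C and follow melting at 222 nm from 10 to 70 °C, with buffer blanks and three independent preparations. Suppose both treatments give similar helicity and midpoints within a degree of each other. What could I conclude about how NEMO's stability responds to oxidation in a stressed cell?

Let's count what the peroxide has to work on. Human NEMO has eleven cysteines, and we have replaced seven, including Cys54 and Cys347, which form disulfides between the subunits. The remaining four, at 396, 397, 400 and 417, sit in the C-terminal zinc finger. We have therefore removed every cysteine that could crosslink the coiled coils, the main route by which oxidation would change their melting.

Could we see oxidation of what remains? The finger contributes roughly ten helical residues against a few hundred overall, so even destroying it would change the 222 nm signal by only a few percent. After refolding on nickel, it may not contain zinc anyway. Methionine is another target, but at roughly 0.01 per molar per second, an illustrative 100 µM peroxide for an hour would oxidise under 1%.

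So we would expect matching curves whether or not native NEMO responds. We could conclude only that this treatment leaves the mutant's overall helicity and melting unchanged, which is a useful construct baseline but says essentially nothing about stressed cells. To address that, we should compare zinc-loaded wild type, or a construct with Cys54 and Cys347 restored, confirm disulfides on nonreducing gels, and check that they also form in stressed cells using lysates with free thiols blocked.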